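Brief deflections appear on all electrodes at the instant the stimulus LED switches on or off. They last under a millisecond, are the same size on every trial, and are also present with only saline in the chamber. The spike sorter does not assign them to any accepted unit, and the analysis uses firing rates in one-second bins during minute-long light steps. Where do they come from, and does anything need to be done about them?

They are electrical pickup from the LED's current switching, possibly with a photoelectric effect at the electrodes, and nothing needs fixing. The saline recording shows they aren't biological, and since they stay out of your accepted units, they don't affect your firing rates. Even a stray count would hardly matter over a minute-long step.

If you later need millisecond timing, or they start entering units:

1. Blank 1 to 2 ms around each transition before filtering and sorting.
2. Block the light path while switching the LED. If the deflections persist, shield the LED cable and move it away from the headstage. If they vanish, they are photoelectric, and blanking is enough.

Meanwhile, they make a handy check on your stimulus timestamps.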